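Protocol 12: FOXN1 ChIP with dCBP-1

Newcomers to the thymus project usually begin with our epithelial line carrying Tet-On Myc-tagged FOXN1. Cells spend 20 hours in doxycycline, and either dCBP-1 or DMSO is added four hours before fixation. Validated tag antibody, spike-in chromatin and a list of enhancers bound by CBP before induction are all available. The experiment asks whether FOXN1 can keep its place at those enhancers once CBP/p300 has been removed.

Choose doxycycline separately for each arm so that both contain the same amount of nuclear FOXN1 at fixation. The degrader can lift transgene expression within hours, and the added protein may disguise weakened binding even after spike-in correction.

1. Quantify the tag in nuclear extracts at hour 20, with and without degrader. The effect has little evidence behind it beyond one line, and equal readings mean no adjustment is needed.

2. Otherwise, prepare a doxycycline dilution series with dCBP-1 and select the concentration that reproduces the DMSO reading. Find it empirically, because protein does not necessarily scale with dose.

3. Fix cells at those concentrations, keeping a sister plate for tag and CBP/p300 blots. The match must hold on the day itself.

4. Analyse the listed enhancers apart from CBP-poor sites, since FOXN1 could relocate without losing peaks overall.

5. Cross-check using a catalytic inhibitor or a mutant that cannot bind the cofactor. Calibrate each afresh, as a mutant line may need a dose that differs by an order of magnitude or more.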